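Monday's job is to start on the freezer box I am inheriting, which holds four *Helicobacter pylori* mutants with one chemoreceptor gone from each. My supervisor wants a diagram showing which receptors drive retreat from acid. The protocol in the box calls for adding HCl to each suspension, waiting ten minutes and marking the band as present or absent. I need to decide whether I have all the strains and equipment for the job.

I am short of both. That protocol would have me draw an arrow from TlpB to retreat, because its knockout makes no band. Yet the same knockout flees a small acid source in seconds, so I need to watch much earlier.

Even good movies of these four could leave my diagram empty. In the PMSS1 background all the singles escape, and it takes the loss of TlpA plus TlpD to stop them. I will make that double in our background and borrow ΔcheW to show what no chemotaxis looks like.

I also need the microinjector and a 37°C phase-contrast stage. The needle gets 100 mM HCl at a starting pressure of 30 hPa. I will record 30 frames per second, covering 6 seconds before entry and 15 after, with five movies per strain. Track counts in six-frame blocks, divided by the starting count, should collapse in roughly 10 seconds for responders.

I will start the double deletion on Monday and draw arrows only for receptors whose loss, alone or together, leaves swimmers at a tip that wild type abandons.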